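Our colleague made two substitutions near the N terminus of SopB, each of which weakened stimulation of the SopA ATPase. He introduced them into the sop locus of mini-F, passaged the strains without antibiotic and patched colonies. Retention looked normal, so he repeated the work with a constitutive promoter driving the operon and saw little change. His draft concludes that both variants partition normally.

Move each whole operon onto a separate, compatible low-copy plasmid, and retest using a sopC plasmid without partition or killing genes. Both of his versions kept expression beside the centromere, where an allele can look nearly normal despite raising loss hundreds-fold when supplied separately.

He should tune expression for full wild-type stability, include empty vector, and select only for the supplier. Loss is 1 − (Fₙ/F₀)^(1/n), with F the retaining fraction and n the generations elapsed. Evidence for this amplification covers few alleles, so he should report both layouts. So far, he has shown only tolerance.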